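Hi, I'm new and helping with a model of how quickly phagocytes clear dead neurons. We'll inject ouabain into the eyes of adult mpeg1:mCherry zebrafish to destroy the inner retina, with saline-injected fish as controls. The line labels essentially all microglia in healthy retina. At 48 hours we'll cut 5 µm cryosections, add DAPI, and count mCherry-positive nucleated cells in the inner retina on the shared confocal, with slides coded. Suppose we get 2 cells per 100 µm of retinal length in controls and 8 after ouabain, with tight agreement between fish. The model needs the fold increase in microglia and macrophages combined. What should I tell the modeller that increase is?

The ratio of 8 to 2 is four, but it describes cells with detectable mCherry. It equals the increase in microglia and macrophages only if the same fraction of them is counted in both groups. Coded slides and tight agreement between fish do not test that assumption.

Saline injection causes a small wound and may raise the baseline, but it is the proper control for the effect of ouabain. Ouabain changes retinal thickness, which counting per unit length largely avoids. DAPI also stains engulfed neuronal nuclei, and enlarged phagocytes appear in more 5 µm sections. Either could inflate the count, although scoring only a cell's own intact nucleus limits both. Autofluorescent debris should seldom pass as a nucleated cell.

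The reporter is the larger uncertainty, because it reflects promoter activity and protein maturation as well as cell identity. Its completeness is established for resident microglia in healthy retina, where they have had ample time to accumulate mCherry. Destroying the inner retina changes that population. Monocyte-derived cells can enter from the blood, residents can divide, and activation can alter mpeg1 expression. At 48 hours, newly arrived or immature macrophages may already be clearing neurons while carrying too little mature mCherry to be scored.

This loss would fall mainly on the injured group, so it would not cancel in the ratio. If half the injured retina's phagocytes were missed, for illustration, the true increase would be eightfold. DAPI cannot recover them among the dying neurons, so the missing fraction needs a marker independent of the transgene.

Tell the modeller that mCherry-positive cells rose fourfold, and that the combined increase is not yet established and may well be larger. Undercounting is a credible but unproven risk. Before fixing the parameter, stain sections from both groups for L-plastin, with Mpx to exclude neutrophils, and supply the ratio of nucleated L-plastin-positive, Mpx-negative cells.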